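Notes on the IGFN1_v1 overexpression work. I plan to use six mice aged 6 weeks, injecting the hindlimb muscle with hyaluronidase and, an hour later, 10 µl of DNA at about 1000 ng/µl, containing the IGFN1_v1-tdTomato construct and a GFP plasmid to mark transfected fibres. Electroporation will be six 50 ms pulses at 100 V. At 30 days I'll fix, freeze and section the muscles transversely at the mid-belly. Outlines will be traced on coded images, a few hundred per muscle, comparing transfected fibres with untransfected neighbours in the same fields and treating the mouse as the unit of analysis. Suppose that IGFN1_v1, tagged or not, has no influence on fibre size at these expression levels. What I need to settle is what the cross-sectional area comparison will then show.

Transfected fibres should have essentially the same cross-sectional area as their untransfected neighbours. The transfected-to-untransfected ratio should scatter around 1 across the six mice, with no consistent direction.

Only the transfected fibres carry plasmid and express GFP, so could that alone change their size? It would take a sustained burden on protein turnover, or lasting injury confined to those fibres. GFP is generally well tolerated in mouse muscle at ordinary expression levels, and about 10 µg of DNA is a routine dose. Neighbouring fibres share the hyaluronidase, injection and pulses, and 30 days allows the acute damage largely to resolve. Any residual marker effect should be small beside the normal variation in fibre size, so it does not alter the prediction.

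Comparing within fields controls for regional differences and section angle, while coded images prevent biased tracing. I will calculate one mean area for each fibre group per mouse and report the paired difference with its confidence interval, which I expect to include zero.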